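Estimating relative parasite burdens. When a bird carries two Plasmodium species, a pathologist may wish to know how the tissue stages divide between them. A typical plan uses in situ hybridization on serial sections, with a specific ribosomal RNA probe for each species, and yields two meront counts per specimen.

Each count arises from meronts that contain a probe's target and bind enough probe to become visible. Any others drop out, and shares of the summed counts conceal their absence. With one probe pair and chromogenic protocol in post-mortem blackbirds, the sum falls below the genus-probe count in roughly half of co-infected birds with meronts. Other systems need checking.

Stain four consecutive sections together, using genus, first species, second species and genus probes. In matching regions of each specimen, obtain species counts A and B and genus mean G. Plentiful, closely agreeing counts justify ordinary shares. For a consistent deficit beyond genus-section scatter, first try reporting 1 − (A + B)/G as unassigned, with the first species between A/G and 1 − B/G.

Why meronts escape labelling is unsettled. The species probes might be less sensitive, perhaps through rRNA folding, or the meronts might carry a divergent rRNA variant or represent a lineage missed by PCR. The calculation is unchanged in each case, given specific probes and essentially complete genus detection, although its practical performance is uncertain. Report the bounds without waiting for an explanation.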